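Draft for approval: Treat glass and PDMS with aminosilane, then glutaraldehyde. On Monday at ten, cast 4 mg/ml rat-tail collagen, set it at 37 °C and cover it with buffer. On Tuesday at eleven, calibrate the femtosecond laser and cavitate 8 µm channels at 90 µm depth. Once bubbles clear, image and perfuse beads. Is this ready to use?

Comments: Detachment from the chip is the common concern, and the surface treatment covers it.

The procedure also relies on a recently cast solid keeping a gas-made opening after the gas has left. Networks that are too new can fail to do so, probably through incomplete crosslinking, and collagen written directly after setting loses its channels. Here, however, Monday to Tuesday gives about 24 hydrated hours, at which age this formulation supports lumens of this width. Proceed as drafted:

1. Treat the chips, then cast, set and cover the gels on Monday.
2. Calibrate at 90 µm and write on Tuesday.
3. Let the bubbles clear, image the lumens and perfuse the beads.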